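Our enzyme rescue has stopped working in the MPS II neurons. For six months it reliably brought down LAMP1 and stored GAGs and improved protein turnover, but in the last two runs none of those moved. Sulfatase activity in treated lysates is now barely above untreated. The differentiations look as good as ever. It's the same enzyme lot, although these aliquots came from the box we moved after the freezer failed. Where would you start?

I'd start with the moved aliquots, which most likely lost activity when the freezer failed. The low lysate activity says little active enzyme is reaching the cells, which would explain all three readouts failing together.

Assay a suspect aliquot directly, alongside fresh enzyme or some that was never in that freezer. Use several dilutions to stay in the linear range, and include healthy cell lysate. That helps separate the possibilities, in order of likelihood:

- If only the moved stock is weak, the enzyme is damaged. Replace it rather than raising the dose, since aliquots may have suffered unevenly.
- If the stock is active, suspect delivery, because activity in a tube doesn't guarantee uptake. Check the dilution and any changes in medium or handling. Then give MPS II cells each stock at your usual dose for 24 hours, with and without 5 mM mannose-6-phosphate, wash well and assay the lysates. Good enzyme should give a clear rise that mannose-6-phosphate largely blocks. If both stocks fail in neurons, patient fibroblasts will show whether the problem lies with the cultures.
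- If fresh enzyme and healthy lysate also read low, replace the assay reagents, including the second step enzyme if you use the coupled fluorescent assay. That alone wouldn't explain the lost GAG clearance, so retest the stock afterward.

Order replacement enzyme now, and hold off on another full rescue until a stock passes the uptake test. If you have no unaffected enzyme for comparison, your early records or the lot's certificate give a rough benchmark, provided the assay conditions match. Keep any spare neurons going so you don't have to wait for another differentiation.

Store the new material as the supplier specifies, since clinical idursulfase should be refrigerated, while research preparations usually go into frozen single use aliquots. Record its activity on arrival and split it between two locations. It's also worth checking what else was in that box, especially growth factors and assay substrate.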